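At first sight, a difference in network connections between disease genes and random genes seems to be all about disease. Some of it usually reflects the jobs those genes do, since genes with different cellular functions are wired differently whether or not they cause illness.

A protein assay can mislead in a related way. It detects binding through the slowed rotation of a glowing probe, but nucleic acids in the sample also raise the reading, probably through viscosity. Neither measurement belongs solely to the property it is named after.

**Worked case**

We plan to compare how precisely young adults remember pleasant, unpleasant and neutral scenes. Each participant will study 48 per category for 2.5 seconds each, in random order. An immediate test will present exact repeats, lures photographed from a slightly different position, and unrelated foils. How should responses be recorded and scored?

Any candidate score should be examined for other ways of earning it, because a category well supplied with those will appear superior. The obvious candidate is the proportion of lures called "new". Recognising the shifted viewpoint is the true signal, while failure to recall the original adds background, much as gene function or nucleic acid does. Such scores tend to favour neutral scenes, suggesting wrongly that emotion costs precision.

Neither matched pictures nor confidence ratings will divide a "new" response into failed retrieval and detected change. The participant must do that, by choosing among "old", "similar" and "new" under standard instructions. Compute P(similar | lure) − P(similar | foil), using each category's own foils, and compare categories by repeated-measures analysis. Report P(new | lure) − P(new | target) only for comparison with earlier work, as it can order emotional and neutral scenes the other way round.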